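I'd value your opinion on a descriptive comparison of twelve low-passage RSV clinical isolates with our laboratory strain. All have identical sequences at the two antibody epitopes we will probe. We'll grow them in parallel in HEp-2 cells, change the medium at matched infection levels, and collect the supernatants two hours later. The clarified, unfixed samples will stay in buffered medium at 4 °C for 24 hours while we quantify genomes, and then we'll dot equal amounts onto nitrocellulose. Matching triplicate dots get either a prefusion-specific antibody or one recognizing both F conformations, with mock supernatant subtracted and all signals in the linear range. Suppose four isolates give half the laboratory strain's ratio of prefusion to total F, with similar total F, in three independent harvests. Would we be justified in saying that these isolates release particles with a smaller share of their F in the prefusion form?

A twofold difference in three independent harvests is unlikely to be blotting noise. Identical epitope sequences make unequal antibody recognition an unlikely cause, while mock subtraction and linear signals deal with background and saturation. Similar total F also argues against a loading artifact. So I would believe that those four isolates have a smaller prefusion share on the membrane.

Your sentence, though, is about the particles at release. The medium change ensures that they are at most about two hours old when collected, but they then spend another 24 hours unfixed. Prefusion F is metastable, and its conversion to the postfusion form is irreversible. Buffering limits pH drift, but refrigeration does not guarantee that the conformation is preserved. Does giving every sample the same wait cancel the loss? It does only if their F proteins convert at the same rate. Residues well outside your two epitopes can affect that rate, and clinical isolates may well differ in stability from a strain that has been through many rounds of laboratory passage and storage.

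Imagine that every virus leaves the cell with 80 percent of its F prefusion. If the laboratory strain slips to 70 percent overnight while four isolates fall to 35, you get exactly your result. Total F stays similar, because that antibody recognizes both forms, and every harvest agrees, because each isolate brings the same stability to the same wait. You would be reporting a difference at release that actually developed in the refrigerator. I cannot tell whether that happened, but these data cannot exclude it.

Fortunately, the ratio comes from matching dots of the same sample, so it need not wait for genome counts. I would hold the claim and repeat the harvest for the four isolates and the laboratory strain, dotting immediately after clarification, with a short dilution series to stay in the linear range. If the twofold gap is already there, your statement is reasonable for freshly released material. If it shrinks or disappears, storage contributed some or all of it.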